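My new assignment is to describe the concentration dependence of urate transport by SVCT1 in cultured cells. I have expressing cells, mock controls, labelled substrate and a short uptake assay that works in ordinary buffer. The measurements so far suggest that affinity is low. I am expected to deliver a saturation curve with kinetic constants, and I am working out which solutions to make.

Low affinity means millimolar urate, which calls for alkaline buffer to dissolve it. My instinct is to write off pH 10, since half the substrate becomes dianion and acid already inhibits this carrier. Neither fact predicts its alkaline behaviour. Over five minutes, SVCT1 should retain roughly 100% of its urate uptake.

Modest changes have not been excluded, so verification comes first. I need two sodium-matched Krebs–Ringer solutions containing 10 µM labelled urate, one at pH 7.4 and one at pH 10 with 20 mM CAPS. After checking linearity and cell integrity, I will divide counts/mg/min by medium counts/µL, subtract each mock value, and estimate the ratio of these clearances with its confidence interval.

A substantial change sends me back to neutral clearance measurements. A ratio near one lets me go to 1.5 mM at pH 10, convert clearance to rate by multiplying by S, and fit v = Vmax × S/(Km + S). I will state the pH beside both constants and flag any Km near my upper limit.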